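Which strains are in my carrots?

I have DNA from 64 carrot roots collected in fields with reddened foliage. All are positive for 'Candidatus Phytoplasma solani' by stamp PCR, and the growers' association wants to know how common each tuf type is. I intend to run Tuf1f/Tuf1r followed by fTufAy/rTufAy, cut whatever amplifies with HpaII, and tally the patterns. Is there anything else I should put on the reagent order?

Add the primers fusAF1, fusAF2 and tufBR1, plus the enzyme TaiI.

Start with your planned PCR. Whenever the roughly 940 bp band is faint or missing, go back to the original extract and run fusAF1/tufBR1, followed by semi-nested fusAF2/tufBR1. Do this before repeating reactions or extracting again. A gradient on a known positive will give you annealing temperatures.

In beet taproots, your primers can miss nearly half of confirmed infections, and the second system recovers almost all of those. The evidence is limited and may not carry over to carrots, so record how many roots each system types.

Cut each product in two separate tubes, with HpaII at 37°C and TaiI at 65°C. With HpaII alone, any tuf-d would enter your tally as tuf-b. Run the digests on 8% polyacrylamide beside tuf-a, tuf-b and tuf-d references made with matching primers, because the two systems give different product lengths. Confirm representative calls by sequencing, and keep roots that fail both systems in your table as partial genotypes.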